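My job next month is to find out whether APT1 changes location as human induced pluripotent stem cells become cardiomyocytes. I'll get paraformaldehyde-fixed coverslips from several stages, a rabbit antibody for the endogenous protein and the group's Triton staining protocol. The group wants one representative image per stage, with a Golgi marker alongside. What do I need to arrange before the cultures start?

I need to know that I can see APT1 at all. In some human cell lines, Triton staining can miss it, while SDS and heat bring out a mainly mitochondrial signal. Labs don't all agree on this, and it isn't established for my cells, so a pilot comes first.

I'll ask for spare control and APT1-depleted coverslips. Half of each will get Triton. The remainder will spend 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, then 5 minutes at 95°C, before washing, blocking and staining.

I should also order mouse anti-TOM20. With only a Golgi marker, I'd be tempted to chase the Golgi and plasma membrane pattern that an mCitrine tag causes. My criterion has to be loss of signal on depletion, wherever that signal sits.

If both preparations meet it but disagree on location, I'll fractionate. Otherwise, a specific Triton signal means I keep the group's protocol. If only the SDS and heat treatment meets it, I'll use that at every stage.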